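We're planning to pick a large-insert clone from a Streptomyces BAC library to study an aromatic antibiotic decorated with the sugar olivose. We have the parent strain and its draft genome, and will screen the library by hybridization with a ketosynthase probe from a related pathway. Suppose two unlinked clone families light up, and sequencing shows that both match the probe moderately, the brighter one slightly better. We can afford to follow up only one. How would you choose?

First find out which family's ketosynthase is expressed when the parent makes the antibiotic. Run family-specific RT-qPCR on matched producing and nonproducing cultures, and regard a transcript that alone rises with the product as marking the likely source. Different labs have had different outcomes with sequence-based choices, which is why your own strain should decide.

Brightness partly reflects similarity to the probe, and moderate similarity can mislead. This is known from Streptomyces sequence comparisons, where the griseusin cluster is beaten on every reference gene by a competitor that alone has a structural relative's cluster among its top hits. Use your blot simply to collect candidates.

While the cultures grow, try tblastn across the genome with characterized olivose enzymes. If just one family's region contains their best hits together with a ketosynthase, chain length factor and acyl carrier protein, assume for now that it encodes the whole antibiotic.

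Spend your budget on the family that follows production, however faint its spots, and confirm it by ketosynthase knockout and complementation in the parent.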